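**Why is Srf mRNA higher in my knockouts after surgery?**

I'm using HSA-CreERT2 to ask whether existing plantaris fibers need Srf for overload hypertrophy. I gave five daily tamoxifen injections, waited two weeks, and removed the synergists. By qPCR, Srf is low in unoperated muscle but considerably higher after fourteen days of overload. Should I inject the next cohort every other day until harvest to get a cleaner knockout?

**Accepted answer:** Keep your original schedule. Your unoperated samples show that Cre worked, and the rebound can come from progenitors, freshly fused nuclei or infiltrating cells. Injecting during overload risks deleting Srf in satellite cell progeny, which activate HSA while differentiating, likely before fusion. Their failure could masquerade as a fiber phenotype.

Instead, quantify the returning transcript within fibers by in situ hybridization, and treat unchanged hypertrophy as unresolved if it is abundant. Evidence for progenitor deletion is sparse and inconsistent across groups, so genotype sorted myogenic cells, including the differentiating fraction, 3–7 days after surgery.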